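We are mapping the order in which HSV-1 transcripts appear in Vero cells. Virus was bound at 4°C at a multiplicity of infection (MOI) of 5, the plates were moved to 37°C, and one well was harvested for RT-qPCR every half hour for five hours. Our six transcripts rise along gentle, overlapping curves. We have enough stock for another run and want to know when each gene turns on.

Start with what a lysate measures. If a cell begins expression at time T and then follows a program g, the well reports

B(t) = average over cells of g(t − T).

Even an abrupt switch therefore looks gradual when T varies. Under your conditions, expect the middle half of cells to start over roughly an hour, which is two sampling intervals.

Now write T = E + N, where E is the time to nuclear entry and N is the subsequent wait. If they are roughly independent,

Var(T) = Var(E) + Var(N).

Tightening entry reduces only the first term. Much of the variation apparently lies in the second, so even simultaneous nuclear entry leaves expression staggered. The most effective adjustment is temperature: 39°C narrows onset while barely moving its median.

Dose matters too. The infected fraction, 1 − exp(−MOI), exceeds 99% at MOI 5, but that formula contains no time. An MOI near 20 roughly halves the wait from first to median onset, although it hardly changes the interquartile range.

This leads to the procedure.

1. Bind at MOI 20 for one hour at 4°C, rocking every 15 minutes. Serum starvation is unnecessary.
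2. Wash once with cold PBS.
3. Shift rapidly to 39°C, defining time zero. In small chambers, add one volume of ice-cold medium to prevent overheating, then immediately four volumes at 42°C. For larger wells, check the temperature in a dummy well.
4. Hold at 39°C through every harvest, because cooling delays onset. Collect matched 39°C mocks, because heat changes host transcription.

Finally, measure T at both 37°C and 39°C. Image a reporter every ten minutes in a few hundred nuclei per well, fit a quadratic to each early trace, and take its intersection with baseline. Compare interquartile ranges and first-to-median intervals across replicate wells. Confirm with a native gene, since support comes mainly from a heat-responsive CMV promoter reporter, and better late gene synchrony is unproven.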